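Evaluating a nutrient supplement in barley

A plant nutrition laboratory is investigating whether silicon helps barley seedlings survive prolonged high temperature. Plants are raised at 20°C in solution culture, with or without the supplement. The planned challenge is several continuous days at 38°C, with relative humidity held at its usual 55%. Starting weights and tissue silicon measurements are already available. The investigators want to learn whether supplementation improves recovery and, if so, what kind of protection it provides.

A single humidity cannot answer the second question. Whenever transpiration exceeds uptake, shoots lose water even in solution culture, so a supplement that slows drying can look like one that protects cells from heat. In young rice, near-saturated air can improve survival despite restricting cooling. That evidence is narrow, and both the direction and size of the effect must be established for barley.

1. Quantify the drying load. Air vapor pressure deficit, in kPa, equals 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), where T is in °C and RH is in percent. The planned warming raises it from about 1.1 to 3.0 kPa.

2. Test supplemented and unsupplemented plants at both 55% and near-saturated humidity. This is the most important step. Match the air temperatures and keep the solution plentiful.

3. Find a duration that gives partial survival, trying three and four days first and adjusting for barley. Perform three independent experiments with roughly 50 seedlings per group, and score after about ten days of recovery.

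4. Sample leaves over at least 36 hours, since differences may be invisible during the first day. Weigh them fresh, after overnight soaking, and after oven drying. Relative water content is 100 × (fresh weight − dry weight)/(soaked weight − dry weight). Measure stomatal conductance and density to help explain any differences.

5. Calculate the supplement's survival benefit at each humidity. A smaller benefit near saturation implicates water retention. A residual benefit suggests another mechanism, for which heat shock protein induction during the first 30 minutes is a useful first check.

6. Record leaf and solution temperatures throughout. If plants in drier air lose more water and die more often without being hotter, dehydration probably dominates. If they stay cooler and survive better, cooling probably matters more.

Report the humidity with every survival figure, and test separately before extending the conclusions to brief shocks, flowering plants or field crops.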